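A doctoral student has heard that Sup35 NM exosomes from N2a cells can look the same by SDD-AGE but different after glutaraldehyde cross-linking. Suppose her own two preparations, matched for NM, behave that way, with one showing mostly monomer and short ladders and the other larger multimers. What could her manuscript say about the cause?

She should report the difference plainly and offer its cause as a possibility until she has run the checks.

**1. May she write that SDS destroyed fragile oligomers?**

She may suggest it, alongside uneven cross-linking. The methods also differ in gel and detergent treatment. For Sup35 NM, part of the difference is probably real, since a filter trap without cross-linker points the same way.

**2. How should she explain a smear?**

Soluble-only exosomes smear too, although their lysate shows no multimers, so she must include them. Tight packing, loading differences or neighboring proteins might explain that background. She should not equate a smear with aggregation.

**3. What would justify a firmer statement?**

Extra protein may consume cross-linker, so she should equalize total protein with NM-free vesicles. She should then treat detergent-free samples for 15 minutes at 37°C with 0.005% glutaraldehyde and with lower and higher doses, quench with Tris, and blot after SDS-PAGE. To address packing, she should also sonicate aliquots before cross-linking. If equalizing erases the contrast, she should point to cross-linking efficiency. If it survives both checks, she should write that the data support different assembly states.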